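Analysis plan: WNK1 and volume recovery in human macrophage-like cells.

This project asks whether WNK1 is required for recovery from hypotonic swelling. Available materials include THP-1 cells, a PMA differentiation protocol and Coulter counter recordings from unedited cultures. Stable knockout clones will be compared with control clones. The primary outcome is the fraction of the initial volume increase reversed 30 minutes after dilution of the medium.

Parent line. Editing will begin in ASC-deficient THP-1 cells, because the outcome does not require an inflammasome. In immortalized mouse macrophages, an intact NLRP3 pathway appears to select against WNK1 nulls, probably because increased ion loss triggers pyroptosis. Standard THP-1 cells have that pathway and might yield only clones retaining WNK1. We will first confirm that the deficient parent fails to release IL-1β after LPS and nigericin.

Editing and screening. Cells will receive lentiviral Cas9-GFP with guides to human WNK1 exon 1, and fluorescent cells will be deposited singly. We will genotype 40 clones, provisionally assuming a null frequency p of 0.2. The probability of recovering any null from n clones is 1 − (1 − p)^n. The observed frequency will set the size of any second round.

Eligibility. A null must show disruption of every allele and no protein on an immunoblot from a gradient gel transferred cold overnight. Partial knockouts will be excluded.

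Comparison. Nulls will be compared with control clones from the same ASC-deficient parent, with the clone as the unit of analysis. We will report the mean difference in recovery and its confidence interval. Propidium iodide uptake will be followed in parallel, since swelling of dying cells can resemble failed regulation.

Intact pathway. Any question requiring the inflammasome will use immortalized macrophages from floxed Wnk1 CreERT2 mice. These will be expanded, exposed for 48 hours to a blot-titrated dose of 4-hydroxytamoxifen, and measured promptly with treated controls, without cloning.

Uncertainty. Support for this selection is thin even in mouse cells, and its extension to human cells is an assumption. We will check it by editing standard THP-1 cells alongside, recording both initial editing efficiency and final null frequency.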